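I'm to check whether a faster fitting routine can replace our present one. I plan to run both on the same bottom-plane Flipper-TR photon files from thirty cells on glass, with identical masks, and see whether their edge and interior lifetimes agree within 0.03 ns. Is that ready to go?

An edge mask can take in adjacent material and credit it to the wrong surface. On glass, adhered membrane reads about 0.25 ns shorter than free membrane, and their mixing probably produces the 1–2 µm rim found even at motionless edges. That misleads anyone who reads the rim as actin-driven tension, whose real signature is a decline over about 10 µm.

My files will very likely contain the rim. But both routines receive exactly the same photons, and I am asking only whether they return the same numbers. A replacement has to agree on rim pixels too. I'll run the comparison as planned, plot the paired differences for each mask, and apply the 0.03 ns limit.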